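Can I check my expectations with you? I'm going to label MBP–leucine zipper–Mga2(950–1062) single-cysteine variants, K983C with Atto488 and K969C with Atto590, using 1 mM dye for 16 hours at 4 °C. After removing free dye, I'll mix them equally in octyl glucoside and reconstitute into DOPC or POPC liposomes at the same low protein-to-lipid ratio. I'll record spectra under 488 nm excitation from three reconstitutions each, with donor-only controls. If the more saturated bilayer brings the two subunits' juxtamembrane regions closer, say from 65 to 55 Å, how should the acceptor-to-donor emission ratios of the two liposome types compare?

If this experiment misled you despite normal donor-only spectra, I would look first at mixing. Each variant is labelled as a zipper dimer, so subunits must exchange before a donor can have an acceptor partner. Without exchange, both liposome types would show little FRET. However, an ordinary Gcn4-type zipper swaps partners over seconds to minutes at room temperature, so mixing in detergent and the subsequent reconstitution should allow ample exchange. Using one mixture for both lipids also gives them the same starting pairs.

Donor-only controls would also miss transfer between neighbouring dimers. That requires neighbours within roughly 10 nm, which should be uncommon at low protein loading. Both lipids form fluid bilayers with the same headgroup, so strong clustering in just one is unlikely.

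Finally, the cysteines or dyes could affect ubiquitylation or ligase binding, but neither process is needed for this measurement. Both sites lie well outside the sensing transmembrane helix and are identical in the two preparations, so they are unlikely to erase or reverse the movement.

Taking a Förster radius of about 59 Å, transfer efficiency within a mixed dimer would rise from about 0.36 at 65 Å to 0.60 at 55 Å. With complete labelling and random pairing, half the donors have an acceptor partner, giving overall efficiencies of about 0.18 and 0.30. Sensitized acceptor emission relative to remaining donor emission then scales as 0.18/0.82 versus 0.30/0.70, or 0.22 versus 0.43, before quantum yield and detector factors.

You should therefore see a clearly higher acceptor-to-donor ratio in POPC than in DOPC, with less donor and more acceptor emission. The idealized difference is roughly twofold. Donor bleed-through, direct acceptor excitation and a spread of distances will make the raw difference smaller, but its direction should hold.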